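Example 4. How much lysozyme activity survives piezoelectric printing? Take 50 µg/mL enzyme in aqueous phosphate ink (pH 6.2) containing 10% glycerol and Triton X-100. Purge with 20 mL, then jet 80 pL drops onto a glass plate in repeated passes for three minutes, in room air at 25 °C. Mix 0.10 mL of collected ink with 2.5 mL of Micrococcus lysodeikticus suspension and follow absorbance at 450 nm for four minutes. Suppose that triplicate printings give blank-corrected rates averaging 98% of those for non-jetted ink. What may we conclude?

The lysis rate measures activity per volume of ink. It tells us the fraction of enzyme that survived only if the collected and non-jetted inks have the same enzyme concentration, so we need to consider evaporation.

An 80 pL drop is about 50 µm across. It loses little water in its brief flight, but once on glass an isolated drop loses most of its water within seconds. Repeated passes may merge the drops into a film, which dries more slowly but still appreciably. As a rough estimate, 0.1 mL spread over 10 cm² is 100 µm deep, and room air removes a few micrometres per minute. That is around a tenth of the volume in three minutes, and more for a thinner deposit. Glycerol at 10% barely lowers the initial evaporation rate.

Drying concentrates the enzyme in the printed sample alone, so it would hide damage. If 20% of the volume evaporated, the concentration would rise 1.25-fold, and a reading of 98% would mean only 78% survival. Triplicates would all share this bias, and blanks would not remove it.

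We should therefore divide each rate by the sample's protein concentration, using a detergent-compatible assay because Triton absorbs at 280 nm, or jet directly into a chilled, narrow vial.

For now, we may conclude that the collected ink has 98% of the original activity per volume. The fraction of lysozyme surviving is undetermined and could be substantially lower.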